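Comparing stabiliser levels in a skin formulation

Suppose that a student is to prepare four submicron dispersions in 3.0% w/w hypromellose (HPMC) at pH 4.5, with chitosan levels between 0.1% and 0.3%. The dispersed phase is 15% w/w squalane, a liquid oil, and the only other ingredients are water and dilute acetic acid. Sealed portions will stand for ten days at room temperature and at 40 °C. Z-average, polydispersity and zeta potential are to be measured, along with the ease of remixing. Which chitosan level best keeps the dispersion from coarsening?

Before relying on dynamic light scattering (DLS), ask whether any ingredient could form crystals. Concentrated, wet-milled azelaic acid in these same polymers can grow micron-sized needles while size, charge and redispersibility all look acceptable, because DLS mainly reports the prevailing nanoparticles. Suspensions of crystalline drugs are therefore examined by microscopy before they are ranked.

Here the dispersed material is squalane, which stays liquid at both storage temperatures, and no drug is present. Nothing can crystallise into needles, so the ordinary comparison is the right one. It proceeds as follows.

1. Prepare independent replicates of each dispersion with identical homogenisation settings, so that chitosan level is the only intended difference.
2. Dilute a fresh portion in filtered medium of matching pH and ionic strength. Check that further dilution leaves the apparent size unchanged.
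3. Equilibrate at 25 °C, enter the viscosity of the diluted medium, and record Z-average and polydispersity three times.
4. Measure zeta potential, using the same medium for every sample. Bear in mind that HPMC stabilises sterically, so a modest charge alone does not condemn a formulation.
5. Seal separate vials and store them at room temperature and 40 °C for ten days.
6. Note any cream layer or free oil. Invert each vial gently, counting the inversions needed to make it uniform, and repeat the measurements at 25 °C.
7. Calculate percentage drift as 100 × (stored Z-average − initial Z-average) / initial Z-average, separately for each temperature.

Rising size or polydispersity indicates that droplets are clustering or becoming larger, while free oil shows that the emulsion is breaking. Compare the differences between formulations with the scatter between replicates. Then select the chitosan level that gives the least drift at both temperatures, remixes easily and releases no oil.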